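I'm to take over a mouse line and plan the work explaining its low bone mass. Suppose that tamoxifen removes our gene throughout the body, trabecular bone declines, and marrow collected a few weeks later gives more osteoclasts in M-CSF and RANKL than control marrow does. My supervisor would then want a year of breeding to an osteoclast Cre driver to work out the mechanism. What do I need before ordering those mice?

Knockout marrow can overproduce osteoclasts even when deleting the gene in macrophages changes nothing detectable. So far, I could claim only greater osteoclast-forming capacity.

I'll grow macrophages from tamoxifen-naive floxed mice with and without CreERt2, give each 4-hydroxytamoxifen or vehicle, confirm deletion, and add RANKL. If the excess appears by both routes, an intrinsic role is supported and I'll proceed with lineage-specific breeding. If it appears only after deletion in the mouse, I'll record no detectable role from macrophages onward and propose mixed marrow chimeras or an early-acting, lineage-restricted Cre.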